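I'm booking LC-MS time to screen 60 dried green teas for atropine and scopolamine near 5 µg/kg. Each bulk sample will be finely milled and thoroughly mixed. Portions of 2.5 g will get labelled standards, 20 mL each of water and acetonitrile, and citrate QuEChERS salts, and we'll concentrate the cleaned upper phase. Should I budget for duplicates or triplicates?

Patchy contamination is the usual argument for triplicates, but milling and mixing the whole sample largely answers it. I am more concerned that every replicate leaves the same fraction unmeasured. If the target collects there, repetition only reproduces the shortfall. Protein chemists meet this when they spin a digested complex through a gradient and keep just the main peak. A heavily labelled fragment can stay near the top, possibly loosened by detergent, and go uncounted.

Your neglected fraction is the aqueous phase. Adding water markedly reduces these alkaloids' peaks in spiked tea, probably because their protonated forms remain there. Labelled standards can correct a ratio but cannot restore a vanished peak, so contaminated teas could pass three times over.

Book a preliminary day first. Make your starting method 20 mL of acetonitrile without water, shaken for 30 minutes before adding 1.6 g of salts. Compare it with your hydrated version using raw areas from blanks spiked before and after extraction. Keep the water only if that supports it, then choose the replicate number from the chosen method's scatter at 5 µg/kg.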